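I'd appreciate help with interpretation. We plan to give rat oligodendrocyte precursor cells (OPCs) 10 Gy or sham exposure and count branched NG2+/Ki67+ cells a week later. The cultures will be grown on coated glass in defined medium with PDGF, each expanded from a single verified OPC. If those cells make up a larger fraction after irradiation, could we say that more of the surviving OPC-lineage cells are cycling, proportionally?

You're reading identity from one marker after a perturbation, which can sweep in the wrong cells. Reprogrammed fat stromal cells, for example, can display the oligodendrocyte marker O4 without fully converting. In young adult rat brain, dividing microglia increase about eightfold a week after your dose, and can be branched and NG2+ without a lesion. There, Iba1+ cells must be excluded.

But microglia have to be present to be miscounted. They belong to a separate lineage, so a culture descended from one OPC contains none. Use your planned stain, compare independent cultures, and report such a result as a higher proportion of cycling OPCs among survivors.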